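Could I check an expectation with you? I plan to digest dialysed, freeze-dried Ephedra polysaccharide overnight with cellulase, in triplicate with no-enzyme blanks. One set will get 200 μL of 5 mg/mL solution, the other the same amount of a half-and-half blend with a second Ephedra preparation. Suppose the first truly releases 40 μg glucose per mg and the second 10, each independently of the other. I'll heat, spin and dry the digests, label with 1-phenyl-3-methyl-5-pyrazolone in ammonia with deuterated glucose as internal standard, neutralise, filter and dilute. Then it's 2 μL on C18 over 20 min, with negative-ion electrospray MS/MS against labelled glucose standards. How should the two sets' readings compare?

Each digest contains 1 mg of polysaccharide, so the first preparation should release 40 μg of glucose and the blend 20 plus 5, or 25 μg. The question is whether the workup preserves that proportion.

Unreacted label and ammonium salts could suppress ionisation, but they would have to affect glucose differently from its deuterated counterpart to bias the result. The two react alike and elute almost together, so their ratio should hold. Label supply is also an unlikely limit, since 40 μg is only about 0.22 μmol of glucose, far below the usual reagent charge.

Some cellulase preparations contain sugar, which your no-enzyme blanks would miss. This would add equally to both sets, preserving their difference while pulling their ratio towards one. It would take about 10 μg per digest to move the ratio from 0.625 to 0.70. That is unlikely with a modest dose of purified enzyme, and an enzyme-only tube would let you subtract any contribution.

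Expect the blend to read about 62.5% of the first set, roughly 25 versus 40 μg of glucose per mg after blank correction. The first set should therefore be about 1.6 times higher.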